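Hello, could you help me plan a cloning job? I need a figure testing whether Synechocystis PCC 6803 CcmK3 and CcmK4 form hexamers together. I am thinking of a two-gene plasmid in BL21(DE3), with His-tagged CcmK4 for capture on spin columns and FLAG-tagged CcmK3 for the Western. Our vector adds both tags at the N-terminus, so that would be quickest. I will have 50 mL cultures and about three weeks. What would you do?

I would change one end. With this pair, two N-terminal tags weaken the signal, as do two C-terminal tags, so you could overlook genuine mixed hexamers. Keep the N-terminal tag on CcmK4, using His4, and put FLAG on the C-terminus of CcmK3. Grow a control that makes His-tagged and FLAG-tagged CcmK4 together, and confirm on a stained gel that your eluates contain bait before you read the Western. Expect an intense CcmK3 band, although the control will be stronger. Order the primers for CcmK3-FLAG today and build the figure around that construct.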